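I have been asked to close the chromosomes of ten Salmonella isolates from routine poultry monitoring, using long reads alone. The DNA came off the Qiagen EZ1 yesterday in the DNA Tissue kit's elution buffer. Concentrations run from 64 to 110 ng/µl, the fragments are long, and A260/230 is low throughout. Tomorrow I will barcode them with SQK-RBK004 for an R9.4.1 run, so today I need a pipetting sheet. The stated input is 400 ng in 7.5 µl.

Before dividing anything, I should consider the liquid around this DNA. Reaching 400 ng would take about 3.6 to 6.3 µl, yet EZ1 eluate is said to inhibit the preparation above 2 µl, perhaps through sodium azide. Chasing the target could cost me reads.

My sheet will therefore take the smaller of 2 µl and 400 divided by the concentration. Every row becomes 2 µl of extract and 5.5 µl of nuclease-free water, delivering 128 to 220 ng. About 125 ng can be enough for closure, so I accept the shortfall. The buffer would explain the low ratios, and I would reserve bead exchange into water for a much weaker extract.

Afterwards I want at least 50× for each isolate. Coverage under about 30×, a mean length under 2 kb or a read N50 under 3.2 kb would worry me. If Flye leaves a chromosome open, I will try another assembler.

Since the volume limit is unconfirmed, my two spare barcodes can carry a 5 µl input and a bead-cleaned control from one isolate.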